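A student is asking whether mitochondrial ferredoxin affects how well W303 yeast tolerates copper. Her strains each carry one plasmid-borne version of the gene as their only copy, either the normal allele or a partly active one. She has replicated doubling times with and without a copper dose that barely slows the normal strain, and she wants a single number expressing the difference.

Divide each strain's growth rate in copper by its own untreated rate. Since rate is ln(2)/doubling time, this gives R = untreated doubling time/treated doubling time, canceling baseline differences. Then calculate Q = R(mutant)/R(normal). Values consistently below 1 indicate added copper sensitivity, though they do not prove direct damage.

W303 can mislead when the test relies on extra ferredoxin improving growth, possibly because it already has enough. That test calls for a mildly impaired host such as Hap1-defective BY4741. Her allele reduces function, which remains informative in W303, so she should keep the strain and report Q.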